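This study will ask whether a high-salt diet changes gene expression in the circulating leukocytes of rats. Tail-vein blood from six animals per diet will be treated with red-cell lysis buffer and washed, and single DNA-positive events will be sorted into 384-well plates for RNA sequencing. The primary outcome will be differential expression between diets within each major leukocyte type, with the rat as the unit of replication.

Mouse blood prepared this way can leave haemoglobin transcripts in a sizeable minority of wells. Rat blood may behave similarly, and measuring the signal costs little, so we will do so before any testing. Standard filters alone would not show whether globin takes more reads in one diet group.

We will identify the adult alpha- and beta-globin genes in the rat annotation and define each well's score as their average log(normalised counts per million + 1). Scores, raw globin counts and globin fractions will be displayed by rat, plate and diet, alongside no-cell controls.

Where the signal is minimal or restricted to a handful of wells, routine quality control will stand. Where it is both frequent and large, excluding positive wells would waste many cells, so we will retain those that are identifiable leukocytes with sufficient non-globin depth. The diet model will then be fitted with and without the score, as the gain from adjustment has not been demonstrated. Our primary findings will be the effects that hold in both fits and in wells lacking globin.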